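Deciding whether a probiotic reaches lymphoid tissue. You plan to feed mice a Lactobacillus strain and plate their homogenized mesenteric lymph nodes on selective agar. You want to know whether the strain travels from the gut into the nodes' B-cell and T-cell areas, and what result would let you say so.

Homogenizing a node erases where its bacteria were. Some pertussis strains grow from mouse lung-draining nodes yet appear only on or outside the capsule, so check whether your probiotic behaves similarly.

Section matched nodes from the same day at several depths, staining bacteria, B cells and T cells. Across whole sections, count the lymphocyte zones, capsule and surroundings separately. Multiply colonies per node by the volume fraction imaged, and cut more if this predicts just one or two sightings. Report entry if intact bacteria lie in those zones, and otherwise report viable, node-associated bacteria.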